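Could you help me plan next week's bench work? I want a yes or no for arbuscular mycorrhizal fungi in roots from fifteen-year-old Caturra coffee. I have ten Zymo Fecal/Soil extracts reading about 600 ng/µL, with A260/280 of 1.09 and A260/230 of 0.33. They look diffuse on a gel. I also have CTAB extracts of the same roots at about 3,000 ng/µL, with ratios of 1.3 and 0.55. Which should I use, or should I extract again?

Start with the Zymo extracts, and expect them to amplify. Their inhibitor-removal step is a better guide than their ratios, because material that absorbs ultraviolet light can be harmless to Taq once diluted. CTAB preparations can fail despite looking slightly purer. A diffuse genomic band also leaves room for plenty of short, intact targets.

1. Divide the reading by 20 to get the dilution, which is 30-fold for yours. The reading probably exaggerates the DNA, but this multicopy target needs very little.
2. Put 2 µL into 25 µL reactions containing AMV4.5NF and AMDGR at 1 µM each.
3. Cycle 35 times through 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. Look for a clear product around 300 bp and an empty water control. Disregard faint, much smaller primer dimers.
5. For any failure, raise and lower the template and add amplifiable DNA. A suppressed spike indicates inhibition.

Published support is limited, so let this run decide whether anything needs extracting again. Sequencing will confirm the product's identity.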